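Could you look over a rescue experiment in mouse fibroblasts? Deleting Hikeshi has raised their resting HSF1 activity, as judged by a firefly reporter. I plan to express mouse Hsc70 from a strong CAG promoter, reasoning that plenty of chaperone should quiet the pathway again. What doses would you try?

Change the construct before choosing doses, by fusing a classical nuclear localization signal to Hsc70. Abundance is unlikely to replace the missing carrier. Ordinary Hsc70 will accumulate mainly in the cytoplasm, away from HSF1, where it may preserve luciferase and make your wells brighter.

Run a threefold dilution series of targeted and ordinary Hsc70 at constant total DNA, and image their locations. Count it as rescue only if Hsph1 mRNA drops along with the light. Brightening is not established in mouse cells, so also test each dose against constitutively expressed firefly luciferase.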